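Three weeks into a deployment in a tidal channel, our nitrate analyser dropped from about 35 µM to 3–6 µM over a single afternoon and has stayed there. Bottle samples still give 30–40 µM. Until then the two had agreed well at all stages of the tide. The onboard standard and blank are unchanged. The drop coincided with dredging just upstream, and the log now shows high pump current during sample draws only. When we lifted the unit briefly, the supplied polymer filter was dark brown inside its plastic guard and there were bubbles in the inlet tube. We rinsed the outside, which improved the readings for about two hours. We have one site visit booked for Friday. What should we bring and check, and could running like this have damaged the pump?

The filter has almost certainly clogged with fine dredged sediment. The pump is pulling against a vacuum, giving high current, bubbles and too little sample, and rinsing only cleared the surface. A partly blocked inlet tube or a fitting drawing air could be contributing.

The pump is probably fine, since standard draws and readings are normal, though prolonged strain can wear seals or tubing. Pause sampling remotely if you can.

Bring several filters, inlet tubing, fittings, syringes, deionised water, a measuring cylinder, a known standard, sample bottles and a pump service kit or spare pump.

On Friday, draw clean water with the filter removed. Normal current points to the filter. If it stays high, replace the tube and flush the sample valve. Bubbles at normal current suggest a leak, so remake the fittings. Fit a new, pre-wetted filter, prime, and check the drawn volume against specification, servicing the pump if it falls short. Then run a roughly 35 µM standard through the whole inlet, because the onboard standard bypasses it, and take paired bottles after redeployment.

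While dredging continues, use a larger filter with a coarse prefilter, raise the intake further off the bed and sample less often, or move out of the plume. Flag everything since the drop as invalid, and use pump current as your early warning of another blockage.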